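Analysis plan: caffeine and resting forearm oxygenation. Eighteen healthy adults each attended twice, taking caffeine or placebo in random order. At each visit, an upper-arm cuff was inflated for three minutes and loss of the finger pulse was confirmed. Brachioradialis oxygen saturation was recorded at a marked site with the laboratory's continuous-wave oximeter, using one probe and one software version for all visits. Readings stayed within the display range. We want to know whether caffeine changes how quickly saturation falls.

We will fit a line to the first minute of each occlusion, subtract each participant's placebo slope from their caffeine slope, and report the mean difference with its paired 95% confidence interval.

Desaturation rates can differ twofold or more between instruments, which matters when slopes are borrowed or pooled across devices. Here, both conditions share an oximeter, probe, algorithm and muscle site, so the ordinary paired comparison is appropriate without any device adjustment. Results will be given in percentage points per minute, with the oximeter model stated.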